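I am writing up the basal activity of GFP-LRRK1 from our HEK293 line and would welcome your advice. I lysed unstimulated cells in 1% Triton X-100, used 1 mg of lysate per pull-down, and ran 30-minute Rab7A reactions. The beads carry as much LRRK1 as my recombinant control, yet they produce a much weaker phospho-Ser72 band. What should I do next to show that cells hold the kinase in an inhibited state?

Rule out your buffer first, because Triton lowers the activity of isolated LRRK1 without lowering its recovery. Repeat the experiment with sister dishes in Triton and in 0.3% CHAPS, washing both without Triton. Calculate (phospho-Rab7A / total Rab7A) / LRRK1 for each and for your recombinant control. CHAPS, like 1% digitonin, should narrow the gap, although the evidence is thin enough that you need your own measurement. Only a remaining gap could suggest cellular inhibition. Continue using Triton for direct phospho-Rab7A blots, as the gentler detergents roughly halve Rab7A extraction.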